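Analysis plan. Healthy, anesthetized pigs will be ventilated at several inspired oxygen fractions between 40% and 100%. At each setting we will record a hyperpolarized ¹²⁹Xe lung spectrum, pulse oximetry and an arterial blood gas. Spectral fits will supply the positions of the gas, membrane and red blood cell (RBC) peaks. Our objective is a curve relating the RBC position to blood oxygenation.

Saturation will sit near 100% throughout, so it cannot serve as the predictor. Human calibrations imply a rise and then a plateau, but the pig RBC shift falls with oxygenation, apparently even beyond saturation. We will therefore regress it on measured arterial oxygen pressure (PaO₂, mmHg), planning around shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm, a drop of roughly 2 ppm overall. We will also report RBC-membrane separation, which should narrow while the membrane peak holds still. Because supporting evidence is thin, our intermediate settings will check slope and curvature.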